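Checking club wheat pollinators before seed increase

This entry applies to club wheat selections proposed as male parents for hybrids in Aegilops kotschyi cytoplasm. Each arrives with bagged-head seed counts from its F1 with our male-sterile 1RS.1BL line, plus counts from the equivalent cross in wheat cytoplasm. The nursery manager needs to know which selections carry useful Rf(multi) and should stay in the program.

The usual first move is to discard selections whose F1s barely set seed. That can throw away good restorers. Even a fertile wheat-cytoplasm cross cannot show that the selection's 1BS is at fault.

1. Hold the selection and pollinate its sterile F1 with the 1RS.1BL maintainer. This retests the same arm in the same cytoplasm.
2. Keep offspring that markers show to be 1B + 1RS.1BL. The other half lack the arm and would drag down the average.
3. Bag heads and record seeds per spikelet by plant. Include the sterile line to detect stray pollen, wheat-cytoplasm plants to check growing conditions, and a one-copy restorer as the standard.
4. Credit the selection with functional Rf(multi) if it approaches that standard, roughly 2. Recovery without added dosage is likely, although evidence is too scant to guarantee it for club wheats.
5. Repeat failures through more backcrosses and on another tester, because restoration can vary with background.
6. Test the actual hybrid before increasing seed, because a sound allele does not ensure a fertile F1 crop.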